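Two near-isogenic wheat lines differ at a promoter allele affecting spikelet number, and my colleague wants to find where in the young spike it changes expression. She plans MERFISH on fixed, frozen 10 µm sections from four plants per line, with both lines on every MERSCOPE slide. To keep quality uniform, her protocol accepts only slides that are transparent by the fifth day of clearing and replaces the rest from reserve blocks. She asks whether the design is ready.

The acceptance rule needs to go, because it would use up her reserve blocks replacing good slides. Young wheat spike sections stay visible after days of clearing and give good MERFISH data regardless.

Would she need to know why before dropping the rule? No. The likely explanation is that cellulose walls survive protease and detergent. Leftover cell contents could also play a part and cost some signal, but in both cases the data are usable without transparency.

For uniformity, she can put every slide on one timetable. She should photobleach in 70% ethanol for 3–8 hours before hybridizing, comparing DAPI-channel autofluorescence before and after at fixed settings. Embedded slides get one day in clearing buffer with proteinase K at 47 °C, then one to four enzyme-free days at 37 °C. High background on the run day calls for another 3 hours of bleaching. DAPI and PolyT staining comes last, with a check of the nuclei.

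Since capture varies even among replicates, she should mount spares of both lines, image them, and select sections for the allele comparison afterward.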